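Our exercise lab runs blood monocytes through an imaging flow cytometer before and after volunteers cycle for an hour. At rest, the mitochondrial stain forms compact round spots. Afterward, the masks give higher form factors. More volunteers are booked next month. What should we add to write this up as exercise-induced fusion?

Add a direct size measurement, since fragmentation could produce your result too. Round spots start near the lowest possible perimeter²/(4π × area). A budding mitochondrion, or two fragments sharing one mask, will score higher.

Fix part of each upcoming sample for electron microscopy. Measure the maximum caliper length of some 100–150 mitochondrial profiles per time point, spread across volunteers, then compare distributions and paired means. Shorter profiles after cycling argue for fragmentation, whereas longer ones with continuous tubules argue for elongation. Choose the paper's claim after seeing that comparison.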